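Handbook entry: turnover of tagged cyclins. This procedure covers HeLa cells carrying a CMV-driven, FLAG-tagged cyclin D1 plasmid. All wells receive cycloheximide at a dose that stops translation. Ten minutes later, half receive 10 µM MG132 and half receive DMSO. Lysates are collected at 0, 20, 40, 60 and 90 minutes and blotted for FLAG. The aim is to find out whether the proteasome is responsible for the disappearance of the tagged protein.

MG132 blots can mislead when cells keep making protein through a long, high-dose treatment, because even CMV-driven mRNA can fall and drag the band down. Here translation has stopped in both arms before the inhibitor arrives. Transcript levels cannot feed into the bands, so no mRNA measurement is needed and the usual reading applies.

1. Load equal amounts of lysate and keep exposures in the linear range, so that signal tracks protein.
2. Normalize FLAG to total protein in each lane, then to that arm's zero time. This corrects for loading and starting abundance.
3. Plot the natural logarithm of the remaining fraction against time. For a straight line with slope −k, the half-life is ln(2)/k.
4. Confirm that polyubiquitin is higher with MG132 than with DMSO and that cells remain healthy. This shows that the drug acted in living cells.
5. Compare slopes across independent repeats. Slower loss with MG132 indicates stabilization, and the same result with epoxomicin supports assigning it to the proteasome, since MG132 also inhibits other proteases.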